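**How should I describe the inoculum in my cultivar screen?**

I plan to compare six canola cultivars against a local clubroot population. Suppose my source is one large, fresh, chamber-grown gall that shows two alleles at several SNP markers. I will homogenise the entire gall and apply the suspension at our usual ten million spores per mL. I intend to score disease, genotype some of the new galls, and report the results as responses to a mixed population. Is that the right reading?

**Best answer**

A single clubroot gall can contain several genotypes, spread among a great many spore-filled host cells. What you can assume about the next generation depends on how you sample it.

Near purity is the expectation in a particular case. With Alberta strains in fresh, chamber-grown canola galls, an isolate raised from one intact, washed cell usually has about 1% mixed SNP calls or less, even when its parent is highly mixed. Someone who treated such an isolate as being as diverse as the gall would badly overestimate its variation.

You are homogenising the entire gall and using a high dose. That pools the contents of many cells and exposes each plant to all of them, so you have no grounds to expect uniform progeny. Your reading is right, and a mixed suspension suits your question about a population.

Run the screen in the usual way:

1. Homogenise the gall in water, filter out the debris, and reserve some suspension for parental DNA.
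2. Count spores with a haemocytometer and adjust to ten million per mL.
3. Give seedlings of the same age equal volumes from that one batch, mixing it often so that the dose stays even.
4. Replicate and randomise pots of all six cultivars, with a susceptible control and uninoculated plants.
5. After five to six weeks, wash the roots and score each from 0 to 3. The disease index is 100 times the sum of the scores, divided by three times the number of plants.
6. Genotype the parent and the new galls at the same markers, using settings that keep calls with both alleles.

Two alleles in a new gall would be unsurprising, and would not by themselves indicate contamination. Allele proportions can also shift between cultivars, so avoid attributing a score to any one genotype. Keep your design, and report the scores as responses to a mixed population from one gall.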